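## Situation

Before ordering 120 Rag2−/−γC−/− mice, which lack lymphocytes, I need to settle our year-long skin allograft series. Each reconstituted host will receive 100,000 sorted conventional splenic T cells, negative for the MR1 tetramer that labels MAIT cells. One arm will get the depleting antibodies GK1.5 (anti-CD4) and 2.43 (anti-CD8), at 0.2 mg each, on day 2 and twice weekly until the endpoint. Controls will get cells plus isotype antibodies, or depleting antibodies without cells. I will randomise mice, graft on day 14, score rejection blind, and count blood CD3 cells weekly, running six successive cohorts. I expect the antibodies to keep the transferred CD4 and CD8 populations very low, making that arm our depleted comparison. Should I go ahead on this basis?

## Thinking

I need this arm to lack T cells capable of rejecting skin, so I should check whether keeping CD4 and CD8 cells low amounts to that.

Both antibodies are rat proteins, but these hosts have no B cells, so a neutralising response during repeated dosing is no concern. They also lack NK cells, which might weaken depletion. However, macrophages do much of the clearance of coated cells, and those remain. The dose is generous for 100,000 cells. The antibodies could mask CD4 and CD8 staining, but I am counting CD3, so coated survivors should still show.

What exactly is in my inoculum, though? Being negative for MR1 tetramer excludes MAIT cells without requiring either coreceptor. But the tetramer is only an extra exclusion. The cells I am sorting are conventional T cells, essentially all of which carry CD4 or CD8, so the two antibodies between them cover the population I am transferring. No sort is perfect, yet nothing here suggests that a few stray cells would rebuild a response capable of rejecting skin.

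Could survivors of the first dose grow back? An empty host offers plenty of IL-7 and IL-15, so I would worry about that if I gave a short course and stopped. I am starting on day 2, before much expansion, and dosing twice weekly until the endpoint. Any survivor and its daughters will keep meeting antibody, both before the graft goes on at day 14 and afterwards. I therefore expect both populations to stay very low throughout.

The design already lets me read the outcome. Isotype recipients show what the transferred cells do to a graft, and antibody-only mice give the background for graft survival and for the weekly CD3 counts. Those counts do not depend on either coreceptor, and with successive cohorts I would see an unexpected rise early in the series.

I will order the mice and run the six cohorts as planned, using the treated arm as my depleted comparison.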